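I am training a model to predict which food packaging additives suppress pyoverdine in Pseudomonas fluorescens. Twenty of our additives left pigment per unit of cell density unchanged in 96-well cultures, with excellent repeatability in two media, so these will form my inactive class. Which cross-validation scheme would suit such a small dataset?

Verify those labels first, since cross-validation cannot repair them. Wells can restrict pyoverdine production, possibly through poor oxygen supply, and hide inhibitors in both media. The evidence is limited, so test your strain.

Regrow all twenty at their highest screened growth-neutral doses in flasks filled to one-tenth, at about 180 rpm, beside matched plates, in biological triplicate. Divide blank-corrected pigment per cell density by the value for each format's own solvent control. Label an additive inactive only when both confidence intervals exclude meaningful change. Then cross-validate, holding out related additives together.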